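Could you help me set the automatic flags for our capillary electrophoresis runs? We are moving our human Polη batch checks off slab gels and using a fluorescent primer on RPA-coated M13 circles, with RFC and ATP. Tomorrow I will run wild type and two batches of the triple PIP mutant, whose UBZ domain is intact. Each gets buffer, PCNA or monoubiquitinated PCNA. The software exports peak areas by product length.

A quickly written rule would flag your good mutant batches, because it would expect no change with PCNA and some gain with ubiquitin. Both clamps actually lower this mutant's extension. Loading probably obstructs the primer terminus, and the UBZ cannot provide stimulation unless a PIP box is present. Changing the detector does not alter that.

Choose one length cutoff. In each trace, divide the peak area beyond it by the total area, including unextended primer. Then divide each clamp result by the buffer result for that batch. Check that no peaks are clipped and that the buffer reaction gives enough product to reveal a loss.

Have the software validate the run only if wild type scores above one. It should pass a mutant whose buffer activity matches your reference and whose two clamp scores are below one. Flag scores near one for a loading or saturation check, and higher scores for a swapped tube or contaminating polymerase.

Only limited gel evidence supports this pattern, so calibrate the thresholds with verified batches on your instrument.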